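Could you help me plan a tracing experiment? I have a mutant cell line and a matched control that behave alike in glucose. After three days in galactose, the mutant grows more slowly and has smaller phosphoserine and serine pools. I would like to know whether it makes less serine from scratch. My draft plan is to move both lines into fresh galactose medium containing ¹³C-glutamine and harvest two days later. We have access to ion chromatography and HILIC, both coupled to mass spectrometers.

A result from that plan could make the lines look alike, or different, on little more than noise. Glutamine puts little label into 3-phosphoglycerate (3-PG), serine's precursor, even over days. Changing the medium also disturbs the cells, and fresh serum adds unlabeled glutamine. Labeled galactose is no easy substitute, since it enters glycolysis slowly.

Use a brief glucose pulse. The tracer need not be the growth sugar: glucose labels 3-PG within minutes, and a defect built up over days can survive that exposure.

1. Grow both lines in unlabeled galactose for about 72 hours. Seed the mutant more densely so that cell numbers match at harvest.
2. Pilot a few doses of [U-¹³C₆]glucose and choose the lowest that labels 3-PG well.
3. Add that dose as a small volume of concentrated stock directly to the existing medium. Do not wash or refeed.
4. Quench separate wells at 10 and 30 minutes, with at least three replicates per line and time.
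5. Measure 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS.
6. Correct for natural abundance, then calculate each labeled fraction as M+3 divided by the sum of M+0 through M+3.
7. Confirm that 3-PG labeling is substantial and similar between lines. Lower phosphoserine and serine labeling then points to a downstream block. If 3-PG labeling differs, divide product fractions by its fraction as an approximate correction.
8. Favor 10 minutes if phosphoserine labeling plateaus, and 30 minutes if medium serine dilutes the signal.
9. Measure pools in unpulsed wells. Accumulated 3-PG with depleted products supports a block that preceded the pulse.

This compares how galactose-adapted cells route new glucose into serine. It gives neither absolute flux on galactose nor the usual carbon source, and it could miss a defect that glucose reverses within minutes. Validation is limited, so treat step 9 as essential.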